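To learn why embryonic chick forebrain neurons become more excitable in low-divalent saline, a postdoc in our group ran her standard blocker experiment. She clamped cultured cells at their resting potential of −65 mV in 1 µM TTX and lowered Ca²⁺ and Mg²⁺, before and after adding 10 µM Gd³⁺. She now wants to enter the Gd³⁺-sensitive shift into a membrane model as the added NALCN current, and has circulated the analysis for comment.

The shift is a net current and may give the model too little NALCN. In neocortical neurons, the same solution change can bring on a voltage-dependent outward current that Gd³⁺ also suppresses. The evidence is narrow, so she must check her chick cells directly.

She should collect 50 ms steps from −100 to −50 mV in all four baths, without leak subtraction. At each voltage, the low-divalent response minus the same response in Gd³⁺ gives D(V). A straight line heading for zero near 0 mV would vindicate her number. A much more negative reversal calls for using 0.65 × D(−100), which carries the least contaminated measurement to rest by driving force. D(V)/V must flatten at the lowest steps, or the answer remains unresolved.

She should show both numbers and let the model explore values on either side of the scaled one. NALCN in cell lines can conduct less when hyperpolarized, so assuming ohmic behavior might miss over half the current. Conversely, Gd³⁺ is unselective, and only knockdown or knockout would establish NALCN's share.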